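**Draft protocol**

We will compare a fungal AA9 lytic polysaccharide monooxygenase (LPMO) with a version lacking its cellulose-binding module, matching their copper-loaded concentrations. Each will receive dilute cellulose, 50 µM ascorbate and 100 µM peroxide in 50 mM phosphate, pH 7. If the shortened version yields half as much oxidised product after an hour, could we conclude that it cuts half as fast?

**Comments**

Unequal copper loading is the obvious objection, but you have matched it.

My concern is the single, concentrated background. An ingredient in vast excess can amplify a stress, so sharing it doesn't guarantee fairness. Bacteria can tolerate strong buffer alone yet become much more sensitive to organic acids in it, possibly because of ionic strength.

Here the stress is peroxide meeting unbound enzyme. Your shortened version will be unbound more often, so phosphate may penalise it more, making early failure look like slow cutting.

You couldn't draw that conclusion. Phosphate hastens inactivation of some LPMOs and slows their copper reduction about tenfold, though the latter lowers yield only when re-reduction is limiting.

1. Compare both proteins' initial rates in phosphate and pH-matched MOPS.
2. Vary ascorbate from 25 to 800 µM to look for limiting reduction.
3. Record total turnover, testing early plateaus for inactivation with fresh enzyme.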